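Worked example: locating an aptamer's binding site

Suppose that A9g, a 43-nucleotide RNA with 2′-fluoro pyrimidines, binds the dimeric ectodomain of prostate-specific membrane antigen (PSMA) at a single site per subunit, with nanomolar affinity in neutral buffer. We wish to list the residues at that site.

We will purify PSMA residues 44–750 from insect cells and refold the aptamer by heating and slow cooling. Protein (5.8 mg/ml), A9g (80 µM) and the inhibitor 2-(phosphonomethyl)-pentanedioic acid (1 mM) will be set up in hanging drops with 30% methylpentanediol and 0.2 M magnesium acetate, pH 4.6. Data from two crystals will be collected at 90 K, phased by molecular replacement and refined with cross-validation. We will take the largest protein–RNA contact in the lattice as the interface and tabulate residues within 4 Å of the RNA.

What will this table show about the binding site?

A crystal also contains packing contacts, so could the largest contact be one of those? It would have to displace or outsize a nanomolar binding site. Here the aptamer slightly exceeds the protein subunits (roughly 60–70 µM), and both are about a thousandfold or more above the dissociation constant, leaving room for weaker binding in the acidic drop. The lattice should therefore grow from formed complexes. Tight aptamer binding usually buries a broad, complementary surface, whereas packing contacts tend to be smaller patches, and the true contact should recur on both subunits.

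The table will show the PSMA residues lining the genuine A9g binding site.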